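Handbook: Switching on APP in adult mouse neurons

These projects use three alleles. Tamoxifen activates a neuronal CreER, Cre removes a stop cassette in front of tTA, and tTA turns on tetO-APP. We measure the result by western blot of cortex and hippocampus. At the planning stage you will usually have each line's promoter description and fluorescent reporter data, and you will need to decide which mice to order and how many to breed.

1. **Order ROSA-LNL-tTA first.** Expect total APP at two to three times endogenous. Although ztTA has the stronger CAG promoter and better reporter performance, it can yield no detectable transgene in these crosses.
2. **Allow for zero in any untested combination.** One failed step abolishes expression, so you cannot scale one converter's output to predict another's.
3. **Pilot before expanding.** Breed about four mice each of nontransgenic, responder only, converter plus responder, untreated heterozygous triples and induced triples. Untreated triples reveal leak.
4. **Induce at eight weeks and harvest two weeks later.** Check tolerability first, because 180 mg/kg tamoxifen intraperitoneally for five consecutive days can kill mice.
5. **Probe with human-specific 6E10 beside a positive lysate.** This distinguishes absent transgene from a failed blot.
6. **Quantify with Y188.** Divide APP/GAPDH by the nontransgenic mean ratio. A value of 1 means nothing was added.
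7. **If expression is absent, check stop excision and tTA transcripts, or switch converters.** These checks locate the break.

The preference rests on one laboratory's experience with one responder, so let your pilot decide.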